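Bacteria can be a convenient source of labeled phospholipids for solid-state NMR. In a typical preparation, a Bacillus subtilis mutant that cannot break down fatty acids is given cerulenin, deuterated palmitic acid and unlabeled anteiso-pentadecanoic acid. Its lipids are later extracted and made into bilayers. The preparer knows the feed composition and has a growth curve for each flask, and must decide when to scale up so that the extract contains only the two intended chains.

The time to scale up must be found by chemical analysis. After n passages at dilution factor D, each regrown to equal density, the inherited fraction is D^(-n). This suggests that two 1:20 passages suffice, but it presumes an immediate, total halt to synthesis. Clearing native chains and adapting the cells can take five to eight passages, and vigorous growth is no evidence of replacement.

1. Titrate each lot of cerulenin, beginning near 50 µg/mL. Select a dose that stops unsupplemented cells while allowing supplemented cells to grow. If fatty acids cannot rescue growth, this approach is unsuitable.

2. Provide 8 mg/L of each acid, one being high-melting and the other low-melting, on 10 g/L fatty-acid-free serum albumin. Add freshly prepared cerulenin immediately before inoculating. Any adaptation to heavy water should be completed gradually beforehand.

3. Grow to an OD600 of 0.8–1.0, dilute 1:20, and repeat. Accompany each passage with a culture containing inhibitor but no fatty acids. Turbidity in this control signals a failed block, though its absence does not rule out a little synthesis.

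4. At every passage, convert a sample to fatty acid methyl esters and examine it by GC/MS. Follow species absent from the feed, particularly iso-branched chains and anteiso-17:0. This is the step that determines the endpoint.

5. Scale up, maintaining inhibitor and feed, only when those species are undetectable or too scarce to affect the NMR experiment. A plateau calls for retesting the inhibitor.

6. Analyze the final extract as well, since the cells choose their own ratio of the two acids.

The passage range is thinly supported and pertains to 90% D2O minimal medium, so the chromatograms must settle the number for other conditions. An extract made early without analysis should be labeled with its passage count and a warning that its native content is unknown. The dilution figure is never a statement of purity.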